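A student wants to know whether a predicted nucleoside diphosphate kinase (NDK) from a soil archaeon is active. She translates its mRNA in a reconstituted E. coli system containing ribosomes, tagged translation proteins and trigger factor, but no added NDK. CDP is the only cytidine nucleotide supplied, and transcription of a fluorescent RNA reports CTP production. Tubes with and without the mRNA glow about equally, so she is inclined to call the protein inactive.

Question 1: Is her conclusion justified?

No. Host NDK carried in with the purified components could supply enough CTP to conceal her enzyme's activity.

Question 2: Which change matters most?

She should omit trigger factor. This chaperone is dispensable for translation and can keep high NDK activity through stringent repurification. If her protein needs it, she must use a batch shown to be clean.

Question 3: What else should she do?

She should give the remaining tagged proteins two stringent affinity passes, wash the ribosomes with salt and detergent, and retest with and without mRNA, expecting less protein.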